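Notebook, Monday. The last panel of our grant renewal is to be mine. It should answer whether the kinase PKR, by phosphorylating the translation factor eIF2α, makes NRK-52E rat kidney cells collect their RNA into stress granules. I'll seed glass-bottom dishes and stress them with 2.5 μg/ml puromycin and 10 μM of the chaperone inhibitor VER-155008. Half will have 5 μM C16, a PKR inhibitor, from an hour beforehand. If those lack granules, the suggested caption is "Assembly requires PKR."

Those dishes can't support that caption. In this line, under this stress, 5 μM C16 abolishes granules while eIF2α remains just as phosphorylated. It also pushes nuclear HuR and TIA-1 proteins into the cytoplasm.

So I need lysates above all. I'll set up vehicle, C16, stress, and C16 plus stress, with sister dishes for phosphorylated and total eIF2α blots. I'll score granules with an antibody to the marker YB-1. For HuR, I'll divide mean nuclear by mean cytoplasmic intensity, and read a drop against the matching drug-free dish as relocation.

If granules go and phosphorylation stays, I won't claim reduced eIF2α signaling, even with HuR still nuclear. My first attempt after that would be a smaller dose that still inhibits PKR, or a knockdown, though I can't count on either escaping the problem. If both go, I still need genetic confirmation. If granules persist, I'll use the usual controls and note any HuR shift.

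I'll order PKR siRNA today and write the caption after the blots and knockdown.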